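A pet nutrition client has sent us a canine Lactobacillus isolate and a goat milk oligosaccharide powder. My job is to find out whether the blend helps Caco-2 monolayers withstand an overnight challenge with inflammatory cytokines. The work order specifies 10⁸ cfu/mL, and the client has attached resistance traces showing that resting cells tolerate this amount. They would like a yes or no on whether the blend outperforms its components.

A quick run at the specified density could wrongly label the blend useless. With growing lactobacilli and oligosaccharides, overnight synergy can be present near 10⁵ cfu/mL yet absent above 10⁷. The client's traces don't reassure me, as the harm from excess bacteria may emerge only under stress.

That pattern is known from limited toxin work in T84 cells, so I have to find out whether it carries over to this isolate, cell line and challenge. I'll take 10⁵ as my first guess and span 10³ to 10⁸ in tenfold increments. Washed bacteria will go directly onto the cells, with or without powder, two hours ahead of the cytokines. I also need powder-only and cytokine-only wells.

For each treatment, I'll calculate final TEER over baseline and subtract the cytokine-only value. Synergy is the blend's gain minus the gains from both components. I'll locate its maximum, widen the series if that falls at either end, and repeat it before answering.

I'll measure viability alongside acidity, since pH 5 alone would not tell me that a dose is excessive.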